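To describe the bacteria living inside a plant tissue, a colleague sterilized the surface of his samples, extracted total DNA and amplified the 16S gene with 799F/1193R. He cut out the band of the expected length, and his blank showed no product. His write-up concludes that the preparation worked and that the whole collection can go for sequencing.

The primers and gel excision are the right start, but the conclusion is premature. Excision removes the longer mitochondrial product, whereas any chloroplast product runs alongside the bacterial one. Although these primers discriminate against chloroplasts, experience differs between laboratories. Some libraries are almost purely bacterial and others remain more than nine-tenths plant, for reasons not established.

He should sequence a few samples and divide bacterial reads by total reads to obtain f. If little host appears, he can proceed unchanged.

Otherwise, he needs blocking oligos against whichever organelles turn up. Each should match his plant's small-subunit rRNA gene exactly, match bacteria poorly, melt above the primers and carry a 3′ C3 spacer to prevent extension. They go into the first PCR, initially at five to ten times the primer concentration, tuned together with annealing temperature. Size selection stays.

He should then sequence about three extracts with and without blockers, plus a blank, checking the gain and looking for lost taxa. Dividing the bacterial depth where rarefaction flattens by his lowest f gives the minimum filtered reads per sample.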